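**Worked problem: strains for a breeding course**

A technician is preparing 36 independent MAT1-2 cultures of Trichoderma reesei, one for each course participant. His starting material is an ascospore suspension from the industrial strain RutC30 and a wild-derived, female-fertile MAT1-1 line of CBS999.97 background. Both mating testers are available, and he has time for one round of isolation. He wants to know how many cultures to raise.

He should raise about 180, and nearer 230 if a shortfall is unacceptable. The tempting answer, 72, assumes that the survivors of meiosis are evenly divided. With a heavily mutagenized, rearranged parent they need not be, and this pairing yields only around one MAT1-2 culture in four. The tendency of good cellulase producers to be MAT1-2 is relative to that low overall frequency and justifies no reduction.

With wanted fraction p and target k, choose the smallest n giving np − 1.645√(np(1−p)) ≥ k − 0.5. For 36 cultures, about 95% assurance takes 181 viable isolates at p = 0.25, or 228 at a pessimistic 0.20. Divide by the establishment rate to obtain the number of picks.

He should sow about 30 spores per water-agar plate, allow at least 48 hours at 30°C, and clear each plate of all germlings. Because the planning fraction rests on little evidence and may not hold for other parents, he should freeze spare spores, score every isolate with both testers, and check the resulting fraction and binomial interval against his assumption.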